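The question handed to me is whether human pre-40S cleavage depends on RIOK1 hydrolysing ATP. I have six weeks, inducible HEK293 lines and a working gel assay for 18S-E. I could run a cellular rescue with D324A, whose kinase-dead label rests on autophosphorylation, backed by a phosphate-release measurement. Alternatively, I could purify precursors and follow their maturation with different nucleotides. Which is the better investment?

The rescue is quicker, but it assumes that the intended shutdown is the one delivered. When suppression is partial and little activity is needed, the outcome survives and looks unrelated to what was suppressed. Speech researchers face this when they set software to remove vowel fluctuations from what a speaker hears. Much can remain, probably from tracking and filtering errors, so unchanged corrections don't show that hearing is irrelevant.

My setting of zero would be D324A, and my unchanged behaviour would be cleavage, which might need only one ATP per particle. I could end up denying a role for hydrolysis without testing it.

There is specific reason for doubt: maps of D324A on matured subunits fit ADP and a phospho-aspartate. It seems to break ATP and then stay stuck with the products. Rescue would therefore be inconclusive, and my backup measurement would be blind to that turnover.

I'll take the second route, using RPS26-depleted particles with and without RPS26 added back. Wild type and mutant will each get buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour. If the analogue raises the mature fraction above buffer, I'll report that binding appears sufficient.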